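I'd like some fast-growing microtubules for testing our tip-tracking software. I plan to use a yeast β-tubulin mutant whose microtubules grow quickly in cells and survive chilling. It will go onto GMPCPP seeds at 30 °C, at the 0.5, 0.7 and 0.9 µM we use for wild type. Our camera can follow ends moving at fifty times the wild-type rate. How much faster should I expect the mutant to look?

You might fear that the tips will outrun the camera, but a fiftyfold margin is ample. I'm less comfortable with borrowing concentrations from a protein that may assemble less readily than yours. Growth from a template needs enough subunits to extend the template, but few enough that they don't assemble everywhere else. Make the subunits more eager to associate, and both limits can fall.

Fast growth and cold resistance hint that your mutant is such a subunit. At 0.5 to 0.9 µM you could get a field crowded with free microtubules, or even bare seeds, and discard a protein that would give good movies when more dilute. It could also grow just like wild type, since speed in cells doesn't always survive purification. So I can't promise you a number.

An assembly-favoring mutant may be measurable only at concentrations too low for wild type. Before recording your test set, dilute the pure mutant from 0.9 down to about 0.1 µM, and collect rates at several concentrations wherever the seeds extend cleanly. If wild type won't grow there, answer "how much faster" by fitting rate against concentration for each protein and comparing slopes.

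If nothing works, mix mutant and wild type 1:1 at totals of 0.5, 0.7 and 0.9 µM, beside pure wild type at those totals. Include wild type alone at 0.45 µM: if that fails while the blends grow, the mutant is contributing. This fallback rests on a single mutant, so try it before booking long sessions, and label the resulting movies and rates as belonging to the blend.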